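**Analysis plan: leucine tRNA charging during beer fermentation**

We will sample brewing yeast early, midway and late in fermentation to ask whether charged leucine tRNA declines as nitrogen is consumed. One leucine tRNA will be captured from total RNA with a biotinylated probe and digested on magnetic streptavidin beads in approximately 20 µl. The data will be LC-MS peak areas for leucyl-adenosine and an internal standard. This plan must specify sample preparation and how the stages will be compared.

Peak areas from small on-bead digests can reflect bead mass as well as charging. For *E. coli* phenylalanine tRNA on one bead product, doubling a mass that already covers the probe reduces signal by about 60%. Supplying extra beads to weak late samples could therefore create the very decline we are looking for.

**Choosing the amounts.** Whether yeast leucine tRNA suffers the same loss is unknown. We will first divide one RNA pool between a bead mass that just covers the probe and double that mass, in replicate. For beads rated at 1,250 pmol per mg, these will be 0.5 and 1 mg.

If signal is inadequate, we will raise total RNA from 250 to 500 µg for all stages. That yields about 75% more in the bacterial assay, and gains at higher inputs are not established.

**Preparing the samples.**

1. We will anneal 250 µg of RNA to 500 pmol of probe in 500 µl of 2× SSC, pH 4.8, at 50°C for one hour.
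2. Cooled hybrids will be captured on beads, washed, and suspended in 10 µl of the annealing buffer.
3. Each tube will receive 11 µl of RNase A (1.51 U/µl in 200 mM sodium acetate) for ten minutes at room temperature, followed by 2.2 µl of 50% trichloroacetic acid for ten minutes.
4. After ten minutes at 21,000 × g, we will record the supernatant volume to account for wash carryover and add standard to a fixed aliquot.

**Calculating the result.** The combined 2′ and 3′ isomer area will be divided by the standard's area and multiplied by the ratio of supernatant to aliquot volume. Enzyme-free and unrelated-probe controls must show no product. Because the standard enters after bead removal, it cannot correct for losses on the beads.

We will adopt the mass giving the higher normalized signal and compare stages only at that mass and a single RNA input.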